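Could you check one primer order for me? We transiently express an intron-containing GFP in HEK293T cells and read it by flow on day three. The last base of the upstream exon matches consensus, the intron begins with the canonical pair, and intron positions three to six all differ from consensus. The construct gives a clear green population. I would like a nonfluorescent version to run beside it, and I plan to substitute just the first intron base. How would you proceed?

The standard way to disable a donor is to change one of its first two bases, and its weakness is that a plasmid reporter can stay fluorescent afterward. That happens when both flanks, the last exon base and intron positions three to six, match consensus. Such flanks probably hold U1 in place despite the mutation, while high copy number carries cells over the gate.

Your positions three to six already depart from consensus, so that support is missing. Your substitution will combine a donor change with an altered flank, which is expected to turn the reporter off. Order the primers as planned.

Make the substitution and sequence the whole reporter insert. Transfect the mutant and parent in parallel with equal DNA amounts and a red transfection marker, and include a well with the marker alone. On day three, select red cells, set the green gate on the marker-only well, and record percent positive and intensity. Expect the mutant to sit at background. Once this routine check agrees, use it as your negative control.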